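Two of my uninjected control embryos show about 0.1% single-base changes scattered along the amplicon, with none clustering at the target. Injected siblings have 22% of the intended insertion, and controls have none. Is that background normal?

Yes, that's normal. Scattered single-base changes at around 0.1% are what PCR and Illumina sequencing errors typically produce. They don't cluster at the target, and your controls have no intended insertion, so they cast no doubt on the 22% in the injected siblings.

There's no need to repeat the run or subtract that background from your insertion rate. Report the insertion as a percentage of all aligned reads, and state that it was undetected in both controls, giving their read depths.

When you score exact edits, use a window covering the nick, the insertion and any templated flank, with a few extra bases to catch scaffold incorporation. Requiring a perfect match along the whole amplicon would discard good reads because of unrelated errors. Keep the same settings for all samples and carry on.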